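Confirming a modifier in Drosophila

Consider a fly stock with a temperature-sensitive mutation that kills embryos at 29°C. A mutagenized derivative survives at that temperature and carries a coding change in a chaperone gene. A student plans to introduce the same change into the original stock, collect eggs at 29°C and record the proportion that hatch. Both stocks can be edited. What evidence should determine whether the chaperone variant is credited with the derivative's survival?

The variant is being moved to a different background and judged at only one temperature. In C. elegans, that combination can make a true suppressor appear nearly inactive, even though it clearly rescues when half a degree cooler. This rests on one allele and is not established for flies, so the student should test for it.

Collect eggs from the edited and unedited stocks side by side, at 29°C and slightly below. The worm offset suggests trying 28.5°C, though the best value may differ. Check the temperature on the collection plates. Compare hatching within each temperature, since the unedited stock may also benefit from cooling. If the chaperone variant itself costs viability, the expected survival without suppression is the product of the two single mutants' hatch fractions.

Clear rescue at 29°C suffices, while clear rescue confined to the cooler plates identifies a partial suppressor. If neither appears, repair the variant to wild type in the surviving derivative, and compare repaired and unrepaired stocks at 29°C. Credit the variant if repair abolishes or clearly lowers survival, and pursue another candidate if it does not.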